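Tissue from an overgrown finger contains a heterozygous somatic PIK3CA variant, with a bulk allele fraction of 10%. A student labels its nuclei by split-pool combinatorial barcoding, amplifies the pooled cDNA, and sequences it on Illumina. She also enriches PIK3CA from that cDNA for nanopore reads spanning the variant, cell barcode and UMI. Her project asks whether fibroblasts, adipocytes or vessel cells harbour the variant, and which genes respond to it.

Question 1. Why is a consensus of barcode-matched reads insufficient, and what should she add?

Answer. These permissive calls can include many false mutants, possibly from chimeras or tag errors. She should separately genotype a strict set, limited to barcode and UMI pairs that Illumina also assigns to PIK3CA. Its accuracy is not well established, so she should compare both sets with the roughly 10% to 20% mutant calls that bulk DNA predicts.

Question 2. Which set answers each part of her project?

Answer. Only strict calls establish which types harbour the variant, and types with few genotypes stay open. Within established types, the more numerous permissive calls give power to find responding genes, whose direction of change should hold in the strict set.

Question 3. Should she erase strict calls in an unexpected lineage?

Answer. She should first test that lineage's DNA, because her expectation may be wrong. The same rule protects mutant microglia in cortical dysplasia, where labs have not agreed on whether they are true carriers.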